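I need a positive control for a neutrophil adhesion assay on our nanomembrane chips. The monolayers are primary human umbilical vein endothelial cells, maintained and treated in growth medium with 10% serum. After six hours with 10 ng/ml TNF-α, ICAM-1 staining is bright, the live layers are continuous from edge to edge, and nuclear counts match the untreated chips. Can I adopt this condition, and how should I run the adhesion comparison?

Yes, keep 10 ng/ml. A customary dose becomes a hazard when stem-cell-derived brain endothelium of the EECM-BMEC-like type receives TNF-α, IL-1β and IFN-γ together overnight on chips without serum. Such layers can lose cells at only 50 to 100 pg/ml each. You have umbilical vein cells in serum, for which a few hours of TNF-α at your concentration is routine. Your coverage and counts agree, so read the ICAM-1 signal as activation.

Treat confluent chips with TNF-α or vehicle on the same day, from the same side. After six hours, rinse with warm medium so that leftover cytokine does not stimulate the neutrophils directly. Add equal numbers of freshly isolated, labeled neutrophils from one donor to both groups, allow the same settling time, and wash every chip gently in the same way.

Count attached neutrophils in fields chosen beforehand and divide by the imaged area. Average the fields within each chip, compare treated chips with their vehicle controls, and repeat with independent cultures and donors.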